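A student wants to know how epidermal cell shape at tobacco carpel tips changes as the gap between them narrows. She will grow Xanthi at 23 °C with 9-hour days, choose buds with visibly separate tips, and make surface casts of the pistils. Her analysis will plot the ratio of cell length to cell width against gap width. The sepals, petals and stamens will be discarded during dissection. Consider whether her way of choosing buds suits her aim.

Question 1. When does choosing buds by unfused carpels give a misleading sample, and does that apply here?

Answer. It misleads when the pistil is used to infer that the anthers have no tapetum. In Xanthi under these conditions, the inner tapetum appears before the tips fuse, so a bud may be Koltunow stage −6 by its carpels and −5 by its anthers. A project on tapetum onset would need anther sections. This student, however, discards the stamens and draws no conclusion about them. She selects by the gap and studies the gap, so no stage is being transferred from one organ to another.

Question 2. How should she collect and measure her material?

Answer. She should take buds from several plants, covering wide, intermediate and narrow gaps, and note the plant and cyme position of each. After exposing a pistil, she should make the cast promptly, before drying distorts the cells. She should image all casts in a consistent orientation with a calibrated scale, because tilting changes apparent dimensions. Next she should measure the gap at a defined location, along with the length and width of cells in a defined region of each tip. Finally, she should plot each pistil's mean ratio against its gap width. Cells on one pistil are not independent replicates, and keeping plant identities lets her see whether the trend is shared among plants.

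Question 3. A classmate suggests sectioning the anthers and excluding any bud with an inner tapetum. Should she agree?

Answer. No. Buds with close but unfused tips have an inner tapetum in this material, so the exclusion would remove the narrow gaps that she most needs. The state of the anthers changes neither of her measurements. She should select by the visibly separate carpel tips and carry out the work as planned.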